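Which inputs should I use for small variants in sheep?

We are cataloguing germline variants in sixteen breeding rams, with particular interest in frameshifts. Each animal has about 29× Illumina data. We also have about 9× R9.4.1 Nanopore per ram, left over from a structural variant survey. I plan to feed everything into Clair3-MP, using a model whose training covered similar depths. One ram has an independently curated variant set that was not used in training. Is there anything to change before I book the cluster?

Call the small variants from Illumina alone. At 29×, the short reads already settle most sites. Nine noisy long reads add doubtful candidates and contradictory indel alleles in homopolymers and short tandem repeats, and the network does not reliably disregard them, even after training at those depths. You risk two to three times the error, with the worst damage among indels, which include your frameshifts.

Combining would make sense for a ram below roughly 15× Illumina. It could also help with SNPs or duplicated regions if you raised the Nanopore depth to around 30×.

Those cutoffs rest on limited human data, and other groups report mixed outcomes, so test them on your curated ram:

1. Match its depths to those of the other animals.
2. Generate Illumina-only, Nanopore-only and joint calls.
3. Calculate F1 separately for SNPs and indels, across the genome and within homopolymers, tandem repeats and duplications.
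4. Compute (1 − joint F1)/(1 − best single-platform F1).

For a frameshift catalogue, switch to joint calling only if the indel ratio is below one.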